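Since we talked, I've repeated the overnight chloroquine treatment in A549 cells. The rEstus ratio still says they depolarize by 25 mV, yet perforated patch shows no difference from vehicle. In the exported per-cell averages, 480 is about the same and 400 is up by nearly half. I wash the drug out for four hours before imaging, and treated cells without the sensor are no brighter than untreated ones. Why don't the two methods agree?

My best bet is that chloroquine has left undegraded rEstus in endosomes and lysosomes, so I would trust the patch. Real depolarization should lower the 480 signal. Internal sensor can be nearly invisible at 480 nm yet bright at 400 nm, probably because acidity protonates it. That lowers the whole-cell 480/400 ratio, which reads as depolarization. This pool can outlast a four-hour washout and would be absent from your sensor-free controls, so subtracting their signal cannot remove it.

- Start with the raw images. Look for puncta or perinuclear fluorescence at 400 nm, even if the interior is dark at 480 nm. Trace a thin membrane band on the 480 nm image, drop stretches touching those puncta, and measure the same pixels in both channels. Reanalyze both groups and your calibration cells this way. If the difference disappears, you have both the cause and the fix.
- If the images are ambiguous, briefly apply 10 to 20 mM ammonium chloride. Puncta that brighten at 480 nm indicate sensor in acidic compartments. Confocal imaging helps because A549 cells are so flat.
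- If the membrane itself still shows the shift, check the 400 nm background subtraction and that both groups are imaged at the same buffered pH. The fluorophore of surface rEstus faces outward, so it senses the pH of the bath.

Should the internal signal prove inseparable, calibrate treated and vehicle cells separately by imaging under perforated-patch voltage clamp, from about −80 to 0 mV. Different ratios at the same clamped voltage would confirm an optical offset. If that offset varies widely between cells, use the patch measurements for this treatment.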